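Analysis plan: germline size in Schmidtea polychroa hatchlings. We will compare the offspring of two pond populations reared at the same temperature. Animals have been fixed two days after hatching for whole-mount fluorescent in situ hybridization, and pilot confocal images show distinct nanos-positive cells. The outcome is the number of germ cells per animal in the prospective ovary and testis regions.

A cell can truly express nanos without belonging to the germline. In newly hatched sexual Schmidtea mediterranea, most nanos-positive cells near the future ovaries lack piwi-1 and are probably somatic, which more than doubles the apparent female count while leaving the male count intact. Whether S. polychroa shares this pattern must be checked directly.

We will therefore define germ cells by coexpression of nanos and piwi-1, using species-matched probes in separate channels with DAPI. Scorers will assess each channel independently and require both signals around one nucleus in a single section. The two regions will be scored separately, excluding the eyes. Specimens will qualify only if neoblasts at the relevant depth stain clearly for piwi-1.

The populations will be compared on double-positive cells per animal, with nanos-only cells reported separately. Pilot counts will be multiplied by regional coexpression fractions measured in age-matched animals from the same population. No factor will be borrowed from S. mediterranea. We will not require klf4l, which misses nearly half the female hatchling germ cells in that species.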